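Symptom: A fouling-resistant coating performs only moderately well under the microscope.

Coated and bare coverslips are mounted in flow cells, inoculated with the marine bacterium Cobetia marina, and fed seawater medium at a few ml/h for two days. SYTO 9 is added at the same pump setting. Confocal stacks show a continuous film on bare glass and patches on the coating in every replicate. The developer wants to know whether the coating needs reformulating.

Likely cause: The patches may simply be resting on the coating. Wall shear stress is roughly 6μQ/(wh²), where μ is viscosity, Q is flow, w is width and h is depth. A few ml/h through a channel several millimetres wide and one deep gives around a millipascal, which may not move settled cells. SYTO 9 labels them, alive or dead. They can make up much of the signal on a surface that resists attachment, so a good coating looks mediocre however many replicates you run.

Remedy: Repeat the experiment with a standard flush before staining.

1. Grow spare channels on bare glass. Increase the flow in steps until drifting cells are gone and retained biomass levels off, staying below the rate that tears the film. Note how long this takes.
2. Photograph marked fields in all test channels by transmitted light, or take stacks if the strain has a fluorescent reporter.
3. Flush coated and bare channels at that same rate and for that same time, using complete medium at growth temperature. Log the time and the actual ml/h.
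4. Revisit the fields. With a reporter, calculate the retained fraction as biomass after divided by biomass before.
5. Restore the growth flow and add SYTO 9 with propidium iodide. Quantify retained biomass and the membrane-damaged fraction, and note filaments, which suggest inhibited division.
6. Verify that the film on bare glass survived and that the inoculum grows planktonically in the medium.

Interpretation: Patches that leave were loosely associated cells. Patches that stay and are viable show that the coating permits some biofilm. Judge the formulation on those.

Limits: Support for this approach is qualitative, and no flush setting suits every system, so rely on your own calibration. Fragile biofilm can also wash off. If easy release is the coating's purpose, report the observations from both stages.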